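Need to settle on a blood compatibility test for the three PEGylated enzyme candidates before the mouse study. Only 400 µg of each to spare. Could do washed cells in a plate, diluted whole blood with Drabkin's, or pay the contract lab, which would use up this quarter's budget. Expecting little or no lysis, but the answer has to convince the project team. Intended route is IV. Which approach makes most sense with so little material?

I'd use washed cells in a plate. It needs little protein, and with no plasma to protect the cells, a negative result against the right baseline is persuasive. Save the contract lab for when you need a formal report on the lead candidate.

Use 100 µL per well with 1% cells final in PBS, and test 200, 67 and 22 µg/mL in triplicate. That takes about 90 µg per candidate per run, so two human donors and your mouse strain fit within 400 µg. Aim for a top concentration around ten times the expected plasma peak, which is roughly 20 to 25 µg/mL after 1 mg/kg in a mouse. If your dose is higher, use duplicates and smaller volumes.

Include matched formulation buffer, 1% Triton and one cell-free enzyme well. Set zero with BSA in that buffer, matched to each dose by molarity, and also by mass if sizes differ greatly. Washed cells can lyse in protein-free buffer, and your enzymes may suppress that background, so subtracting buffer alone could hide weak lysis. After 3 hours at 37 °C, spin at 800 g for 5 minutes and read 60 µL of supernatant at 540 nm in a half-area plate. Check for clumping by resuspending the pellets.

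To convince the team, agree on the pass mark beforehand, usually under 2% above the negative control (here BSA, with buffer reported separately), and show with diluted lysate that you can detect 1 to 2%. Rehearse with controls alone first.

Diluted whole blood with Drabkin's is better if the team wants a method modeled on ASTM F756. If an enzyme acts on a plasma substrate, especially one yielding peroxide, test it in minimally diluted blood.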